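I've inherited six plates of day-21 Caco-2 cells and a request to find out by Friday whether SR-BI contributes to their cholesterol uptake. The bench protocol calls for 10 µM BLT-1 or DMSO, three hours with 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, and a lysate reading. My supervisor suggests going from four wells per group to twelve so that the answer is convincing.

A quick run could wrongly dismiss SR-BI, even with twelve wells. I should expect essentially unchanged NBD signal where 21-methylpyrenyl-cholesterol would lose over 60%. I'll therefore run both probes at 5 µM, with and without BLT-1, and size the experiment on whichever responds. Findings vary between labs, so this also checks the pattern in our stock.

I won't label NBD "passive" until I've tried carriers, ezetimibe and SR-BI or NPC1L1 knockdown. High ezetimibe doses can reduce its uptake in Caco-2, as can deleting SR-BI in mouse macrophages.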